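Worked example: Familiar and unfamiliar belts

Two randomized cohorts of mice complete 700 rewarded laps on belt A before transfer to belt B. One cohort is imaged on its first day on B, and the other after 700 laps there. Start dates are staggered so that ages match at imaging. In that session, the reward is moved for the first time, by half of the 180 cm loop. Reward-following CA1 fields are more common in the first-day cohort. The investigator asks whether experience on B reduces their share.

Before interpreting such a contrast, establish where each test belt falls in the animal's history. Trouble arises when a familiar first belt is compared with a novel second one. Goal coding can take over in a second environment and survive matched training, so an effect of order can pass for novelty. The evidence is narrow and differs between laboratories, and anyone making that comparison should check for persistence on their own apparatus.

In this example, B is the second belt for both cohorts. Order is equal, as is the number of previous reward moves, so the ordinary comparison is appropriate.

Select cells with reliable fields before and after the move, and convert each peak change Δ to d = min(|Δ|, 180 − |Δ|). With a 15 cm tolerance confirmed in fixed-reward data, label d ≤ 15 cm as space-referenced, d ≥ 75 cm as goal-referenced, and everything between as intermediate. Compare the three fractions across cohorts, treating each mouse as one observation. A reliably lower goal fraction in the practised cohort supports the conclusion that training on B reduces goal referencing.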